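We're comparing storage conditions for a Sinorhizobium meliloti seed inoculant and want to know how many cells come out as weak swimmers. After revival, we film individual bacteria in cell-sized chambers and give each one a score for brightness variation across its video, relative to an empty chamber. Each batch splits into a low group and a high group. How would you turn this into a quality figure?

Recalculate that score in sliding 5-second windows and see whether individual cells move between levels. Confinement can temporarily slow healthy swimmers, so your low group may exaggerate storage damage. How much this happens in your species needs checking in those traces.

If the pooled windows show two modes, set a threshold between them. Use the percentage of cells remaining below it almost throughout as your quality figure, trying 90% of windows as an untested starting point. List overall time spent slow separately, and keep chamber geometry and recording length identical across batches.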